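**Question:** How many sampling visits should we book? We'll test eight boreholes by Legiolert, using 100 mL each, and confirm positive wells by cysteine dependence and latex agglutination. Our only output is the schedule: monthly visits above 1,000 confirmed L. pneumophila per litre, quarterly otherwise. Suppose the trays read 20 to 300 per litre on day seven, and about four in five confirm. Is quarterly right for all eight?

**Best answer:** Your counts pass through tests that admit only textbook specimens, and such tests lose real but unusual cases. In metabolite mass spectrometry, a fixed intensity filter similarly keeps strong ions while discarding their weak but genuine companions.

Here, some L. pneumophila grow sparsely without cysteine and also fail latex, so your confirmed counts could run low. To spoil the schedule, though, that loss would have to carry a borehole from above your threshold to below it.

Your highest reading is 300 per litre before anything is rejected, and confirmation can only subtract wells. Even if every rejected well held L. pneumophila, restoring them all would leave you far short of 1,000. Confirm as planned and book quarterly visits, 32 in all for the year.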